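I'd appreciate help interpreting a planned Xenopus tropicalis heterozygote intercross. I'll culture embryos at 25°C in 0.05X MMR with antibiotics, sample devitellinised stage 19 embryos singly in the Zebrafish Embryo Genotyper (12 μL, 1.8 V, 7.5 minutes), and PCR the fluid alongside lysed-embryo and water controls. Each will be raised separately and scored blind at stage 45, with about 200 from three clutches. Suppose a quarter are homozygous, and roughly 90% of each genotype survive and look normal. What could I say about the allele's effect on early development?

The straightforward reading is that homozygotes develop about as well as their siblings. A quarter is the Mendelian expectation, so there is no sign of selective loss before stage 19, and equal survival and appearance afterwards argue against a major effect through stage 45.

Wrong genotypes could undo this, since the device releases very little DNA and mixing up the classes would dilute a phenotype. However, removing the vitelline membrane exposes the embryo's surface for sampling, and your controls check amplification and contamination. Substantial carryover of maternal DNA would make homozygotes look heterozygous, while frequent allele dropout would inflate the homozygous classes. Recovering the expected quarter argues against either. Every genotype also gets the same handling, so the shared 10% loss is best read as background.

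With about 50 homozygotes, 90% normal survival has a 95% confidence interval of roughly 78% to 97%. You would readily detect lethality or a common visible defect, though you could miss one affecting a small minority. Because the mothers are heterozygous and supply wild-type product to their eggs, the conclusion applies to the embryo's own genotype.

The straightforward reading therefore holds. You could report that homozygotes from heterozygous parents occur at the expected frequency and show no detectable reduction in survival or gross morphological abnormality through stage 45 under these conditions.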